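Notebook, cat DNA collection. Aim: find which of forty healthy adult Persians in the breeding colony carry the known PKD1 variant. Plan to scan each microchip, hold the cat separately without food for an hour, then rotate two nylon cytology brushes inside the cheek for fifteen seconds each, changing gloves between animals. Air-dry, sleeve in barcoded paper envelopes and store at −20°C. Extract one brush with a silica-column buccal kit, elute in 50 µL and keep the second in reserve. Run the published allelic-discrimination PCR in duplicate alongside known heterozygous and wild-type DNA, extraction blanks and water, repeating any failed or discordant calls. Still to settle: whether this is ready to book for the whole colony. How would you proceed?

What ends up on the brush besides this cat's cheek cells? Colony cats groom each other and share bowls, so foreign feline DNA is possible, and food can contribute inhibitors. An hour alone without food, firm brushing of the mucosa and fresh gloves should leave the cat's own cells overwhelmingly dominant. These are adults, so maternal cells from nursing are not a concern. A trace of foreign DNA is unlikely to mimic a balanced heterozygous signal.

The collection materials look suitable too. Nylon releases cells well and brings no obvious inhibitor. Air-drying and paper sleeves limit the moisture that encourages microbes and nucleases, and freezing preserves the dried sample. Condensation on thawing is unlikely to matter during a prompt extraction. Oral bacterial DNA will inflate the apparent yield, but should not amplify in a specific feline assay.

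Persians' short faces can make brushing awkward, so some yields may be low. The silica column removes most inhibitors, and a 50 µL elution keeps the DNA reasonably concentrated. Very scarce template could cause one allele to drop out, but that would tend to produce weak or discordant duplicates, which already trigger a repeat, with a second brush available.

For interpretation, the lack of a homozygous mutant control does not trouble me, because that genotype is considered lethal before birth. Heterozygous and wild-type DNA cover the expected calls, while the blanks monitor contamination. Apparently healthy adults can carry the variant, and a negative call would not exclude other kidney disease, but the aim is only to identify this variant. Microchips and barcodes tie each result to its animal.

I would book the whole colony and proceed as planned. I am confident that the most likely problem is an occasional weak sample, which the repeats and reserve brush already cover.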